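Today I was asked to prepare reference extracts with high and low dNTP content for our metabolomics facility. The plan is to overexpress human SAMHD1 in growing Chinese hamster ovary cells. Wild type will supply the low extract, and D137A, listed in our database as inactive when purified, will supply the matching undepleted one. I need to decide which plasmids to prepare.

My undepleted extract needs a protein that stays inactive inside cells, and the database entry doesn't establish that. D137A disrupts allosteric activation while sparing the catalytic site, so overexpressing it could leave pools between empty vector and wild type. My high reference would then be partly depleted. I'll use the catalytic mutant D207N instead. Results from different groups conflict, and I can't assume hamster cells behave like human ones. Before scaling up, I'll compare both mutants with wild type at equal expression and check that D207N really matches empty vector.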